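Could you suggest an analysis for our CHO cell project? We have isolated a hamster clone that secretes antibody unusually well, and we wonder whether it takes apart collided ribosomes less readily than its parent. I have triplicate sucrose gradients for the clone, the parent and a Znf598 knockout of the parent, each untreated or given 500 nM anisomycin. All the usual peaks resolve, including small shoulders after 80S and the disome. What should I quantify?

Quantify the transfer of material from polysomes into 60S and 80S together, since that is what ZNF598 loss suppresses. Your shoulders are probably halfmers. Although they look like splitting products, human knockouts still form them under anisomycin, and counting them could hide a real defect. List them separately.

1. Divide the polysome, 60S and 80S areas by total ribosomal absorbance, trimming shoulders the same way every time.
2. Subtract untreated from treated fractions to obtain each Δ.
3. Check that the stressed knockout keeps more polysomes and gains less 60S and 80S than the parent. The evidence comes from one human line, so this needs confirming in hamster cells.
4. Calculate the percentage deficit as 100 × (Δparent − Δclone)/(Δparent − Δknockout).
5. Average the readouts whose controls separate convincingly, checking agreement and estimating error across biological replicates.

Treat this score as provisional. A high producer may have different translation flux, which itself changes the response. If its untreated profile differs, assess elongation by harringtonine runoff with puromycin labelling before attributing anything to ZNF598.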